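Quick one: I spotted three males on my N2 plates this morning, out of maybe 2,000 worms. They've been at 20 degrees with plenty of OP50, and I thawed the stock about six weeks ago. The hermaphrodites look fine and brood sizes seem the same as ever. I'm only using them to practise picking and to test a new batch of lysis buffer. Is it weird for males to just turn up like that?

No, that's completely normal. Three in 2,000 is 0.15%, right within the usual 0.1 to 0.2% for N2 at 20 degrees. Males appear when an X chromosome is occasionally lost during meiosis, giving an XO animal.

Your stock is fine for picking practice and lysis tests. If those males mate, you may see more next generation, since half of cross progeny are male. To avoid that, start fresh plates from L4 hermaphrodites, which won't have mated and show a pale crescent halfway along the body.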